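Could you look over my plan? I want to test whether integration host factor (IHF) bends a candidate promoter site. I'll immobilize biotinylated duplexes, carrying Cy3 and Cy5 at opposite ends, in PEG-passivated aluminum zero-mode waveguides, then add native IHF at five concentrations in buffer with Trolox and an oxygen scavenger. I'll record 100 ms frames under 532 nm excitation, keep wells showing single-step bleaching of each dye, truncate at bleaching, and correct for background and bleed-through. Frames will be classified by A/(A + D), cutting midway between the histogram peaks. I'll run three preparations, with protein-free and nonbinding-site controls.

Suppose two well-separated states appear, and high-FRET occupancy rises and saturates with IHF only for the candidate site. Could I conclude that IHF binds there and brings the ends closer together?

An aluminum waveguide does more than confine the excitation light, since the nearby metal can quench dyes and alter their emission rates differently in the two colors. Your ratio will therefore depend somewhat on where each duplex sits, which would undermine conversion to distances. However, fixed differences between wells should mainly broaden the histogram, and they would not produce a population that grows and saturates with IHF at only one sequence. Bending could move a dye relative to the metal, but that is more likely to adjust a peak's position than to create a well-separated state.

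Protein binding can also brighten a nearby Cy3 by hindering its isomerization. That lengthens the donor's excited lifetime, increasing both its own emission and transfer to Cy5, so the effect largely cancels in your ratio. Brightening of Cy5 or altered dye stacking would not cancel, but either would struggle to produce a distinct high-FRET state while the ends stayed far apart. A straight duplex spanning the IHF footprint is roughly 12 nm or longer, leaving very little transfer to amplify.

Cy5 bleaching or blinking could masquerade as unbent DNA, but Trolox, oxygen removal and truncation address this, while single-step bleaching excludes multiply occupied wells. Selecting for visible acceptor bleaching may favor molecules that visit the high state, which affects apparent affinity more than the direction of the response. IHF is basic and could stick to imperfectly passivated oxide, and some scavengers acidify the buffer, but the nonbinding duplex shares those conditions. Finally, 100 ms frames could blur fast exchange, although two well-separated peaks indicate that blurring is limited and that a midpoint threshold is reasonable.

I would go ahead as planned. With that outcome, I would be fairly confident that IHF binds the candidate site and brings the duplex ends closer together, with little risk that the metal or dyes explain the whole pattern. The conclusion is qualitative, as you have framed it, and does not require an exact distance or bend angle.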